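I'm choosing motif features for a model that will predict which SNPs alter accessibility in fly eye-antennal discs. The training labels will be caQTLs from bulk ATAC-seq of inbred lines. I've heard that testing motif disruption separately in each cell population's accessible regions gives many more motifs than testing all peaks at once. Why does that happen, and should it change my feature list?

It does happen in this disc, where the gain runs to dozens of motifs, including those of known eye regulators. The cause is not settled. Pooling may drown out a factor that acts in few cells. But thousands of redundant motifs also get more chances to pass, against different controls, and that could supply part of the gain.

Run the pooled test first. Then take cisTopic region sets from a separate single-cell ATAC atlas, binarized at 0.985. In each set, use Fisher's exact test to compare how often its caQTLs and its own control SNPs shift a Cluster-Buster score by more than 3 either way. Correct over every motif and set pairing, and merge similar motifs into families.

To see whether the grouping matters, keep one caQTL per peak and rerun both tests with a common cutoff and control pool. Count the added families, then repeat on about 100 shuffles of peaks among sets, carrying their SNPs along and keeping set sizes and caQTL counts similar.

Start your model with the pooled families, and add the extras as candidate features if the real sets clearly beat the shuffles.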